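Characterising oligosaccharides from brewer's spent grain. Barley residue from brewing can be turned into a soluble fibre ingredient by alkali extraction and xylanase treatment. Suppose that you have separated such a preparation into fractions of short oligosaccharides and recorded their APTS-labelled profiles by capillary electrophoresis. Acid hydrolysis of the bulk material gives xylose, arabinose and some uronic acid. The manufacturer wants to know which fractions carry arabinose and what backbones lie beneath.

It is tempting to add excess GH62 arabinofuranosidase and count the peaks that move. However, an ordinary single arabinose can resist GH62 when the xylose next door carries arabinose or glucuronic acid, including the methylated form. Even a full day with ample enzyme may leave it untouched, whereas GH51 can remove it. Your interpretation must therefore take account of neighbours as well as linkages.

Begin by listing the plausible structures. For every side chain, record its linkage, any sugar capping it, and any substitution on the two flanking xyloses. Predict that GH62 will remove isolated, uncapped arabinose. For crowded arabinose, predict an unmoved peak and little free sugar, unless your enzyme is known to tolerate crowding.

Next, divide each fraction into three aliquots. Leave one untreated, digest one with GH62 and digest one with GH51. Reasonable starting conditions for GH62 are 2 μM for 24 hours at 21 °C. Give each enzyme a control substrate with isolated arabinose, so that inactivity cannot pass for resistance.

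Read the digests together against the untreated trace, because branched molecules do not migrate by sugar count. A peak moved by both enzymes suggests isolated arabinose, and one moved by GH51 alone suggests crowded arabinose. If neither moves it, arabinose may be absent or capped. Test for a xylose cap with a GH3 xylosidase known to remove it, bearing in mind that crowding might hinder this enzyme too.

Finally, confirm that each fully debranched product migrates with the expected linear standard. Acidic products must also lose their glucuronic acid first. Establish positions and linkages by tandem mass spectrometry or NMR.

These expectations rest on qualitative evidence from very few enzymes, and results differ between laboratories. Check your own pair on known isolated and adjacent substitutions. Do not assume that the pattern extends to polymers, doubly substituted xyloses, or acetylated or feruloylated material.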